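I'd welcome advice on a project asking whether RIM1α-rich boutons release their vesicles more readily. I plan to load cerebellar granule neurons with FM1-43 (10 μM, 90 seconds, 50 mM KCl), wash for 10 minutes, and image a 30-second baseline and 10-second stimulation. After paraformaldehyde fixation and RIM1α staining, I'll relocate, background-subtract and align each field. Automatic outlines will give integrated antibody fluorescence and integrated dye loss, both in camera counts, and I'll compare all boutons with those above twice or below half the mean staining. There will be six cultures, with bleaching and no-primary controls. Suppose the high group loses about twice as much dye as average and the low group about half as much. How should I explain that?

I picture a bouton going through this. For 90 seconds it is depolarised and labels much of its recycling pool, so a large bouton takes up more dye than a small one. It then rests for ten minutes, perhaps losing some dye through spontaneous activity. That could blunt a difference, but the most readily releasing boutons would lose most during the wait, so I doubt it creates the trend you describe.

Next come ten seconds of stimulation. The dye it loses is the amount it holds multiplied by the fraction it releases. If one bouton holds 200 labelled vesicles and another 100, and each releases 20%, the first loses twice as much although its vesicles are no more willing to fuse. Once fixed, that larger bouton probably also shows more RIM1α, because it has more active zone. Both integrated signals therefore grow with size, and outlines that merge neighbouring boutons add to this. A twofold size difference would explain the whole result, and boutons commonly vary that much. Neither control addresses it.

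I would say that boutons with more total RIM1α release more dye, most likely because they are bigger and hold more recycling vesicles. Roughly proportional scaling is what equal readiness would produce. To test readiness, I would divide each bouton's loss by its background-subtracted baseline, or preferably add exhaustive destaining and use total releasable dye. I would then compare fractional loss or destaining rate among size-matched boutons, expressing RIM1α relative to a marker such as bassoon. I expect the fourfold spread to shrink greatly, and only what remains would support readier release.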